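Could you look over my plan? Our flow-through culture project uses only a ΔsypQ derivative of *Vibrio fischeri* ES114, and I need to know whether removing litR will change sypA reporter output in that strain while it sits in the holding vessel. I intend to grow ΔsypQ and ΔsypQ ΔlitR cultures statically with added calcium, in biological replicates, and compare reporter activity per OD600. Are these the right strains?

Yes, they are. Trouble comes when a result from polysaccharide-deficient strains is carried over to intact cells. Under these conditions, losing litR about doubles the sypA signal in a ΔsypQ background, yet hardly moves it when the polysaccharide genes are present. Your project uses only the ΔsypQ derivative, so nothing is being carried over, and an intact pair would answer a different question.

Grow your two strains side by side, sample any film along with the liquid, and divide the double mutant's normalised activity by the control's. Report that as LitR's effect in ΔsypQ cells.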